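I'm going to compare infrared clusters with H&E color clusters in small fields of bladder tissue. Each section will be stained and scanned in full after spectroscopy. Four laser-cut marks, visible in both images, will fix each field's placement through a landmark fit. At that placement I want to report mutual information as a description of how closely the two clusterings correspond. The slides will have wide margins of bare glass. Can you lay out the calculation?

The deciding detail is that your laser marks set the placement, and mutual information is only read off afterward. Trouble arises when the score is used to search a slide for a small clustered image, because it then tends to peak in large background areas. That is where a penalty on tissue–background pairings, as in restricted mutual information, has a role. Your score never chooses among positions, so it cannot move a field onto the margins. Ordinary mutual information is the right quantity.

1. Fit the transform from the four landmark pairs, and hold it fixed.

2. Resample the H&E image onto the infrared grid, and crop it to the measured field. Each location now has one spectrum and one color.

3. Give background its own label in each image, and cluster the tissue. Use the same preprocessing and cluster counts for all fields, since these choices affect the value.

4. Build a table counting the pixels with infrared label i and stain label j. Divide by the total count to obtain p(i,j).

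5. Sum across rows and columns to obtain the separate label frequencies, p(i) and p(j).

6. Calculate MI = Σ p(i,j)·log₂[p(i,j)/(p(i)·p(j))], summing over all label pairs and letting empty cells contribute zero. The answer is in bits. Zero means that the labels are independent, and the upper bound is the smaller of the two label entropies.

7. Record both entropies and the cluster counts, and state that background within the field was included as a class. The table itself will show readers which spectral clusters accompany which stain colors.

Report that plain mutual information value for each field at its landmark position.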